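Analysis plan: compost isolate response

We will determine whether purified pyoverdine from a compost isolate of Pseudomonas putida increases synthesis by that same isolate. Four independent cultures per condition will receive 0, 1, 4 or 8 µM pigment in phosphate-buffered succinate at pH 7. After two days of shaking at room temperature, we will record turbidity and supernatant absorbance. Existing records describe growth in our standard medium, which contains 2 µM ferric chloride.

The primary comparison will use 2 µM ferrous sulfate, freshly dissolved, filtered and added after the pyoverdine so that binding can precede precipitation. This salt can maintain repression throughout incubation without a chelator. Ferric chloride leaves controls iron-limited and producing strongly, so iron delivery by added pigment could make induction look like inhibition. Ferric cultures will run in parallel and will be analyzed separately.

Net synthesis in µM will equal A400/0.019 minus the dose, using a 1 cm path. We will report each dose's difference from the untreated control for the same salt, with a confidence interval.

Because this baseline is not established across strains, analysis will proceed only if untreated ferrous cultures grow with negligible pigment. Failing that, we will find the lowest repressing iron concentration and repeat.

The 1 µM dose can bind at most half the iron. Induction there will count against sequestration provided that 1 µM ferrous sulfate alone represses synthesis. We will not claim that iron remained ferrous or that a receptor mechanism has been proved.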